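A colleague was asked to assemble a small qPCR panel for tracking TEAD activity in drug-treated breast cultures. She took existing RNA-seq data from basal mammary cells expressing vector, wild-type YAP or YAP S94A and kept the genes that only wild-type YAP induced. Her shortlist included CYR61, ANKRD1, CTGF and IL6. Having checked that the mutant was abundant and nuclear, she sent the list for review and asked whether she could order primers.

The order should wait, because this filter finds genes that need the region around serine 94, whichever partner uses it. The substitution impairs association with serum response factor (SRF) as well as TEAD, and normal abundance and localization say nothing about that. IL6 is the clearest worry. It can be unresponsive to S94A yet rise when TEAD is depleted, so including it could make successful TEAD suppression look like failure.

She should select the genes by removing TEAD while keeping YAP intact.

1. Use the RNA-seq data to identify the expressed TEAD paralogs, and target them together with stable shRNA.
2. Prepare vector and wild-type YAP cultures, each with control or TEAD shRNA. Add an SRF shRNA pair if resources allow.
3. Verify that CYR61 and ANKRD1 decline before scoring anything else. CTGF answers to both factors, which makes it unsuitable for this check or for a TEAD-specific panel.
4. For each gene, subtract vector expression from YAP expression within each background. Divide the knockdown difference by the control difference, and look at the raw values in case the baseline moved.
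5. Keep genes with ratios near zero, provided the cells are healthy. Drop those near or above one. Set intermediate genes aside, since they may reflect partial dependence or incomplete depletion.
6. Restore shRNA-resistant TEAD to confirm that the retained genes recover. Versions unable to bind DNA or YAP will show whether recovery needs the transcriptional complex.

Much of her list may survive, because many YAP targets do require TEAD. Support for the SRF mechanism is limited to basal-type mammary cells, and knockdown leaves some TEAD behind. She should therefore assign a rejected gene to SRF only after testing that factor too.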